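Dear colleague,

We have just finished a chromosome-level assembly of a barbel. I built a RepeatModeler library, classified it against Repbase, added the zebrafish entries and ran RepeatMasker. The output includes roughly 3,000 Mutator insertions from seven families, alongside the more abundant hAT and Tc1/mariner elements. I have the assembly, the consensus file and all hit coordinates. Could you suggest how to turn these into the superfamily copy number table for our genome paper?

These counts arise when RepeatMasker matches genomic sequence to a consensus and copies that consensus's label. One wrong label therefore misplaces a whole family, and your de novo families may have inherited errors from Repbase. Its zebrafish Mutator entries have lacked recognisable Mutator transposases, so all 3,000 assignments are in question. Tighter thresholds and fragment merging cannot help. I would proceed as follows, starting with Mutator.

1. Extract the consensus of every family contributing hits.
2. Translate each in six frames and compare it with trusted transposases from diverse Mutator-like element (MULE) clades and other superfamilies, especially hAT and P. Keep the entries being tested out of the references.
3. Add candidates to a curated DDE catalytic domain alignment by profile alignment in MUSCLE. This is the decisive check: all three catalytic residues and the conserved blocks around them should line up. Put doubtful but alignable candidates in a maximum-likelihood tree, omitting anything unalignable.
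4. Use structure only as support. MULEs typically make target site duplications of 8–11 bp, but their inverted repeats may be long or absent, and a zinc finger alone is insufficient.
5. Leave families lacking a recognisable transposase unconfirmed, unless shared termini and target site duplications tie them to a validated family.
6. Search the assembly with tBLASTn, using one transposase per known clade, and validate new candidates likewise.
7. Test your sensitivity by checking that known, divergent MULEs withheld from the references pass. Revisit any superfamily missing from related fishes, allowing for horizontal transfer.
8. Count insertions from validated families and list the rest separately. If no Mutator family passes, enter "none confirmed" with the raw count in a footnote. If you cannot do the checks, enter it as unverified.

Avoid writing "absent". Old elements can lose the domain, and this evidence leaves open whether vertebrates have true MULEs.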